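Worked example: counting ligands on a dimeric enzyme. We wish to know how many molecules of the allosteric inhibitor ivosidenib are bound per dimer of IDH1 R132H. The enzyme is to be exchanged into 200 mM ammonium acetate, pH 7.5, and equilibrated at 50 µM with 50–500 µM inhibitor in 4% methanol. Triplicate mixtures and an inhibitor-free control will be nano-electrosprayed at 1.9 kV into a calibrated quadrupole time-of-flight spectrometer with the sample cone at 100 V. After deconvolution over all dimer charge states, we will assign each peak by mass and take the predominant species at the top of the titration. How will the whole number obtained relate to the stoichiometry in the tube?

I'll first check that there is enough inhibitor. At 50 µM enzyme, two sites per dimer would need 50 or 100 µM ligand, depending on whether the concentration refers to subunits or dimers. The top dose is a five- to tenfold excess. Ivosidenib is poorly water-soluble, so some may precipitate, but even a few tens of micromolar remaining free would saturate sites of micromolar or tighter affinity. Each molecule adds about 583 Da to a dimer of roughly 95 kDa, which is resolvable and distinguishable from retained NADPH at about 745 Da.

Next I wonder about free inhibitor drying onto the protein. At 400 µM, a final droplet 10–20 nm across contains roughly 0.1–1 molecule. Evaporation could raise that, while limited solubility and shedding of loose adducts at the cone would lower it. For random attachment to move the tallest peak up by one, the surviving average must exceed about one extra molecule per dimer. I therefore expect satellite peaks at the top dose, but probably no change in the predominant species.

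Could the 100 V cone strip specifically bound inhibitor instead? Transfer takes roughly milliseconds or less, too short for much ordinary dissociation of a tight complex, so loss would need collisional heating. About half the complexes would have to lose a ligand to change the count. A large dimer spreads that energy over many vibrations, and an inhibitor enclosed in an interface pocket should survive much better than a surface adduct. Some loss is plausible, but majority loss from an intact dimer is unlikely.

I expect the whole number to match the predominant saturated stoichiometry in the tube, although the peak proportions will be less faithful. The titration should show that species taking over and staying dominant as inhibitor rises, with only a weaker tail of higher adducts. An unchanged count at a lower cone voltage would be a quick confirmation.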